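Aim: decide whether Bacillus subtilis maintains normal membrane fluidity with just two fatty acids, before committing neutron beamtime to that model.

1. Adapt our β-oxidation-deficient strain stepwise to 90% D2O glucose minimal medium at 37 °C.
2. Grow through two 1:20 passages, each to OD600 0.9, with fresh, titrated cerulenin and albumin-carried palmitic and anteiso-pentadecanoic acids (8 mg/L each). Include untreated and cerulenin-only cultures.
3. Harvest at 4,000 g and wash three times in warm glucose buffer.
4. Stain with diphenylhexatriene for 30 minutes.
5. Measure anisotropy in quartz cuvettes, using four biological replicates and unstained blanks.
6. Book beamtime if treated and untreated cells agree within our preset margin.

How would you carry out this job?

Because agreement between cultures triggers the booking, I am asking what could make them agree without the membrane actually running on two fatty acids. Inherited lipid seems an unlikely cause, since two 1:20 passages dilute it roughly 400-fold. The β-oxidation defect limits breakdown of the supplements, and both groups experience the same D2O adaptation.

Albumin binds diphenylhexatriene and could raise the anisotropy, but three washes should remove most of it. Warm buffer limits cold adaptation, and cerulenin inhibits its target covalently, so I expect little recovery during staining in buffer that does not support growth. Unstained blanks account for background signal, and harvesting at the same density should keep scattering comparable.

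Continued fatty acid synthesis during growth is harder to dismiss. Fresh, titrated cerulenin and an arrested cerulenin-only culture would show that synthesis is too slow to support growth unaided. They would not show that it contributes nothing in supplemented cells, which have many generations to make new enzyme. As a rough estimate, a culture at OD600 0.9 contains 0.3 to 0.4 g/L of dry cells and 10 to 20 mg/L of fatty acyl chains, so the 16 mg/L supplied is not a large excess. Residual synthesis could add other branched chains, and the cells' desaturase could modify palmitate despite cerulenin. Either could help restore normal anisotropy, and nothing in the plan measures which chains are present. For neutron work, chains made in D2O would also carry deuterium and alter the intended contrast.

I would run the steps as written with one addition: analyze fatty acid methyl esters by GC-MS, using the polar lipids from the same washed harvests. I would book beamtime only if anisotropy agrees within the margin and the two supplied acids account for nearly all the chains. The substitution may well succeed, but I am fairly sure that anisotropy alone risks mistaking incomplete replacement for normal fluidity with two fatty acids.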